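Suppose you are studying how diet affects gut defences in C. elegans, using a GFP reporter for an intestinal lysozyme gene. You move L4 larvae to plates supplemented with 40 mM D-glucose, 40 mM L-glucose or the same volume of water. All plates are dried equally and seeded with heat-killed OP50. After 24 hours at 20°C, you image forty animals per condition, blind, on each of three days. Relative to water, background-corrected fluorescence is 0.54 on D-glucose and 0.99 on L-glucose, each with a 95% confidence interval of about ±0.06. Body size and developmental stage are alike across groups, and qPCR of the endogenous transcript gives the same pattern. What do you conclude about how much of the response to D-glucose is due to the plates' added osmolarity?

Start with what the two sugars share. At 40 mM, each adds about 40 milliosmoles per litre to the agar, but only D-glucose is readily used as fuel. If added osmolarity were lowering the reporter, both should lower it. Instead, fluorescence falls by 46% on D-glucose and by 1% on L-glucose.

Before trusting that contrast, remember that the camera collects green light from any source. Gut granules fluoresce, GFP dims in acid, and a smaller intestine gives less signal. Could extra autofluorescence on L-glucose conceal a real fall, or could altered gut chemistry fake one on D-glucose? Neither would reproduce the pattern in the endogenous transcript, which qPCR measures independently of the animal's optics. Matching size and stage also make stunting or delay a poor explanation.

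Next, consider whether the osmotic challenge really was matched. Live bacteria could consume D-glucose and acidify the plate, but these were heat-killed. Uneven evaporation could concentrate the agar, but drying was equal. The worms probably absorb D-glucose more readily, yet a solute that stays outside draws water at least as effectively, so L-glucose remains a fair test of external osmolarity. Any effect of metabolites accumulating inside would be a consequence of handling D-glucose.

Now we can put a size on the osmotic share. The L-glucose drop is 0.01 against a total of 0.46, or about 2%. Its interval runs from roughly 0.93 to 1.05, so the largest drop it comfortably allows is 0.07, about 15% of the D-glucose response. Blind imaging on three days makes observer bias or one odd batch unlikely.

I would conclude that the added osmolarity accounts for little or none of the response, with a best estimate near zero and an upper limit of roughly one sixth. The reduction is specific to D-glucose, although these data do not say whether it acts through sensing, uptake or metabolism. I am confident of that reading under these conditions, and it needs no further osmotic control.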